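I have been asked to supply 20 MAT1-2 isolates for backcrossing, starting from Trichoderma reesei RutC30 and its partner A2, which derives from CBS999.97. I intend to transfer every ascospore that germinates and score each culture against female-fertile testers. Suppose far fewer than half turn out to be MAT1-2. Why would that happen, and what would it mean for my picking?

I should expect exactly that, since this cross yields roughly 25% MAT1-2 however completely I pick. Nobody knows why. RutC30's mutations or rearrangements might kill spores carrying linked alleles, or the lineages might have a natural incompatibility tied to mating type, but neither idea has been tested. My tester scores will show the imbalance without explaining it. Fortunately, I only need the frequency to plan. Dividing 20 by 0.25 gives 80 isolates on average, and about 110 gives 95% assurance if that frequency holds. I will establish 110 viable cultures.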